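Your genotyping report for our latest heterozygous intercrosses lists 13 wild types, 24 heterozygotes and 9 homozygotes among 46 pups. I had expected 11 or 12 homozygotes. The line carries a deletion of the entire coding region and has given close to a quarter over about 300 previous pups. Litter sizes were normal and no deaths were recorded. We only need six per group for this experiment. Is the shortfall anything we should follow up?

No, this is ordinary sampling variation. With 46 pups, you would see nine or fewer homozygotes about one time in four, and anything from roughly 6 to 17 would be unremarkable. Your counts fit a 1:2:1 ratio well (chi-square 0.78, p = 0.68), and the previous 300 pups and normal litter sizes give no reason to suspect losses.

Go ahead with your six per group, using sex-matched littermate controls where possible. If all six must be the same sex, check the split now, as you may need another few litters.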